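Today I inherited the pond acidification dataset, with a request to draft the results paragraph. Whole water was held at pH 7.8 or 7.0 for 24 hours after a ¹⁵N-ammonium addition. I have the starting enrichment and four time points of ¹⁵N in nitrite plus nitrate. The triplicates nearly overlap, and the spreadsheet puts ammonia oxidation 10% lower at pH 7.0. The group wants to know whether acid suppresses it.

I can't write "suppresses" yet. The spreadsheet assumes constant ammonium labeling, but pond organisms keep releasing unlabeled ammonium. Faster dilution at pH 7.0 could produce this entire gap, equally in all three replicates. I'll ask for a rerun that measures ammonium's ¹⁵N fraction at each time point, then divide each product slope by that bottle's time-averaged fraction. Parallel ¹⁵NO₂⁻ bottles could check this independently by tracing the production of unlabeled nitrite. For now, my paragraph will give apparent rates and explain that we cannot separate changed oxidation from changed dilution.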